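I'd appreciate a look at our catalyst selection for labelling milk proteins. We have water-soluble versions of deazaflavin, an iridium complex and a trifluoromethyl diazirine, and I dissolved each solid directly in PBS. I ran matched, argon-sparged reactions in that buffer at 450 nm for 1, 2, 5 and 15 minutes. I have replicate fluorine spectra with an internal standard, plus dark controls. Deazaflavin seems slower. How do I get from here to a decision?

You can analyse the runs as they stand. Deazaflavin looks unfairly weak when a lot of DMSO has been added to dissolve a hydrophobic rival, because under light it makes dimethyl sulfone from that solvent and degrades faster. You dissolved everything directly in PBS, so there is no DMSO to cause this and no reason to repeat the screen in another medium.

For each spectrum, divide the diazirine integral by the standard integral to get R. Take R₀ from the corresponding dark control, and work out percentage conversion as 100 × (1 − R/R₀). Plot the replicates against exposure time and compare the catalysts at the points before either has finished. If the gap clearly exceeds the scatter, accept that this deazaflavin is slower under your conditions.

Then move on to the milk proteins in aerated buffer, including controls without light and without catalyst. Probe consumption does not tell you how much label ends up on protein, so choose iridium if its advantage carries through to that experiment.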